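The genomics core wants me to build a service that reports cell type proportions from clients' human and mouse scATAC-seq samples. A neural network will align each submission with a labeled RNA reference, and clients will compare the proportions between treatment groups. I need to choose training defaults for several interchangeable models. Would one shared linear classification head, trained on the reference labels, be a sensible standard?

My proportions will only be as good as the transferred labels, and that head doesn't clearly improve them for most models. GLUE actually gets worse. About half of models also become more confident on ATAC-only populations, so clients would see misassigned cells with reassuring scores.

I'll enable the head for scDML, where the benefit is large. Any other model must first beat its zero-weight version on held-out annotated ATAC cells by more than seeds vary, then pass an overconfidence check. The shipping default will be label-free integration, followed by a 30-nearest-neighbor classifier fitted to the RNA cells.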